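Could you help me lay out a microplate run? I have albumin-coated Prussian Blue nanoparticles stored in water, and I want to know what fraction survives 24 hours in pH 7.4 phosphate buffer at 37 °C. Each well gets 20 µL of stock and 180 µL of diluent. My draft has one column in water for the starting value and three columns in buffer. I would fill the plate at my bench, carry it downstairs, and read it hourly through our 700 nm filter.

Take each buffer well's starting value from that very well, within a minute of adding the particles. This means filling the plate beside the reader.

The water column cannot supply that value. At pH 7.4, the absorption band moves to shorter wavelengths and loses roughly a fifth of its height in seconds. The change is reversible, but your draft would score it as destroyed material. Actual breakdown takes hours, so a prompt reading misses little.

1. Warm the buffer, plate and reader to 37 °C. Include particle-free buffer wells as blanks.
2. Add stock to one column, mix, and read it at once before starting the next. Record each mixing time.
3. Read several more times over the first few minutes. Expect a slow decline after the initial step. If it is steep, extrapolate back to the mixing time for your reference.
4. Continue hourly, guarding against evaporation. The peak in buffer is around 685–690 nm, but your 700 nm filter works if you use it throughout.
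5. Subtract the blanks and calculate, well by well, percent remaining = 100 × A(buffer, t) / A(buffer, 0).
6. Check in spare wells that the pH holds, since drift also changes absorbance. Any additional buffer needs its own starting readings.
7. Keep the water column as a separate stability control.

To test reversibility, return a freshly mixed aliquot to the stock's pH and correct for the added volume. Recovered absorbance supports a reversible shift, while a shortfall suggests real loss. Avoid stopping near pH 5, where albumin-coated particles aggregate and scatter light.

The size of the step comes from one formulation, so measure yours instead of applying a fixed correction. Breakdown may also run at a different pace at 37 °C. Your percentages will be a proxy for intact material and will not reveal damage during storage.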